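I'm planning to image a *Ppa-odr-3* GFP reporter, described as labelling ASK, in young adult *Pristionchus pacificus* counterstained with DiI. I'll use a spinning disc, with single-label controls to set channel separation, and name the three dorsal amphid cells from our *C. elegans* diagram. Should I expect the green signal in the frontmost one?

Most people would ask about bleed-through first, but your single-label controls cover it.

I'd look instead at the diagram, which records what a marker selects in a different organism. Move a selective tool among new candidates and it may admit one that passes for a regular. Primers trusted to detect a single diatom genus do this in Arctic seas, where they amplify an outsider whose product falls in the expected size range.

Your outsider is the putative ADF. It takes up DiI in *P. pacificus*, whereas ASI doesn't, so you still see three cells. Going by the diagram, you'd decide that the reporter was missing from ASK and active in ADL, and might discard a good line.

Expect green in the middle cell, because the order is most likely ADF, ASK, ADL. You should also see it in the putative AWA, which doesn't fill. To settle the names without relying on the reporter, follow the rear cell's axon, which should bypass the amphid commissure, enter the nerve ring laterally and branch up and down. Call that cell ADL and work forward, through ASK, to the GFP-negative cell whose dendrite ends in two cilia on a bulbous base.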